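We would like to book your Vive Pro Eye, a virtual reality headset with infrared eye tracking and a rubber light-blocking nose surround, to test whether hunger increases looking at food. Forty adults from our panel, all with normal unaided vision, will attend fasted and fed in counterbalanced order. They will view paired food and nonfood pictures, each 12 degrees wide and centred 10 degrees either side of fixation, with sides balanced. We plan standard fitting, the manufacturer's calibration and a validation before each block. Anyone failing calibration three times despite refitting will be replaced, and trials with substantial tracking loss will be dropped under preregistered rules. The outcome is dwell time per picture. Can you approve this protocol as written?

The comparison is made within participants, so the equipment matters chiefly if it acts differently in the fasted and fed sessions or favours food pictures.

The nose surround blocks light, but it also sits against the nose, where it may smell faintly of rubber or slightly restrict airflow. That could matter if odours were being delivered or breathing measured. Here the cues are pictures, hunger is set by fasting, and the same surround is worn at both visits. A faint smell is unlikely to erase the difference between a fast and a meal.

The enclosure also traps warmth and moisture, so lenses may fog and the headset may slip. Validation before each block and the preregistered loss rules already cover these faults. Replacing people who cannot be calibrated could narrow the sample slightly, but there are no spectacles to interfere, and each retained person supplies both conditions.

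The display is the only visible light source, so picture brightness will change pupil size, as may arousal at the sight of food when hungry. Because the tracker locates the pupil, dilation can shift estimated gaze, and this error could follow the experimental condition. Such shifts are generally around a degree or less, however. The pictures extend from 4 to 16 degrees on each side, leaving an 8 degree gap, so looks would hardly ever be assigned to the wrong picture. Balancing sides also cancels a consistent lateral offset.

The lenses blur towards the periphery, where tracking also worsens. From general knowledge of this headset, accuracy is roughly one to two degrees across the central region used here, which is ample for targets 12 degrees wide. Its sampling rate and latency could limit fine saccade measurements but scarcely affect summed dwell time. Nausea could suppress appetite, although stationary pictures provide little of the motion conflict that causes it.

None of these effects is likely to create or conceal a hunger effect on dwell time. The protocol can be approved as written, with high confidence.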